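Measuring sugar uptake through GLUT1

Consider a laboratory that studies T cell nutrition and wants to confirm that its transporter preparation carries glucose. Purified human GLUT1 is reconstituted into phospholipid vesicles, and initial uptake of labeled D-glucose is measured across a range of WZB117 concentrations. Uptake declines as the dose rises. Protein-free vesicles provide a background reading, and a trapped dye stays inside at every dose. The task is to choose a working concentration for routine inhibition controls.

Dose selection depends on what else in the sample could produce the observed effect. In living cells, a transporter inhibitor may also impair respiration. Activated human CD4+ T cells, for example, consume less oxygen with as little as 1 µM WZB117, while their glycolysis stops only near 100 µM. Survival is then no proof of selectivity, and there may be no selective concentration. Because laboratories report differing results, cell work calls for checking respiration and glycolysis across the same dose series.

The present sample consists of purified protein and lipid. It has no respiratory chain, and the assay reads transport directly, so conventional dose selection is appropriate.

Subtract the protein-free background from each initial rate, and calculate inhibition as 1 − corrected rate(drug)/corrected rate(vehicle). Plot this against log concentration and fit a dose-response curve. Choose the lowest concentration that reaches the inhibition plateau, keeping solvent equal in all tubes. Since dye retention shows that the vesicles remain sealed, the lost uptake can be attributed to inhibition of GLUT1.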